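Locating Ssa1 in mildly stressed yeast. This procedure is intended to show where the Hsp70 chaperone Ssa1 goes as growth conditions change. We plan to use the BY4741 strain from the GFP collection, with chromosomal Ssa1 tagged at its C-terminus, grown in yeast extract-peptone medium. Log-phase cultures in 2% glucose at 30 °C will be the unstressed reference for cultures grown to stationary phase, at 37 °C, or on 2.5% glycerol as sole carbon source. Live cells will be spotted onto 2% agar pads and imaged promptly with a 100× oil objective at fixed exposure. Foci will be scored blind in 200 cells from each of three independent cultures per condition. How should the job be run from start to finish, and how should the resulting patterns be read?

The obvious reading is that diffuse fluorescence turning into foci shows Ssa1 moving to stress-induced deposits.

The tag could undo this. Ssa1 ends in an EEVD motif, whose free end binds co-chaperones including Sis1 and Sti1, and C-terminal GFP blocks it. Every Ssa1 molecule here is tagged, and Ssa2 can conceal the defect during ordinary growth. Stress raises both Ssa1 abundance and folding demand, so the fusion may create deposits in precisely the test conditions. A diffuse reference culture cannot exclude this.

Grow untagged BY4741 alongside the fusion strain in all four conditions, fixing the treatment durations beforehand. Image live cells as planned, using pads matched to each culture's medium and temperature. Fix parallel samples of both strains for anti-Ssa immunofluorescence, which will also detect paralogues. Score blind, and compare focus frequency and size with cultures as replicates.

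Large GFP foci may well be tag-induced and cannot alone establish native localisation. Treat deposits confined to the tagged strain as artefacts, and accept only patterns that also appear in untagged cells.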